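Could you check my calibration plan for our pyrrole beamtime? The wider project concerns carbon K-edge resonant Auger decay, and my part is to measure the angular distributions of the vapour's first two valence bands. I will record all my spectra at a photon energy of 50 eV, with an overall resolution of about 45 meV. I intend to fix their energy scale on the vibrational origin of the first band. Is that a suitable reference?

Yes, it is. Pyrrole's first origin can become unidentifiable when the photons are tuned to the carbon K-edge resonance, and that calls for comparing spectra on and below the resonance before picking a reference. Your 50 eV photons are far below any core excitation, so you are measuring direct photoionisation, where the origin dominates the band.

Measure its kinetic energy, KE_ref, and take its established binding energy, BE_ref. Using the calibrated photon energy hν, add Δ = (hν − BE_ref) − KE_ref to your kinetic energies, and go ahead with the angular distributions.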